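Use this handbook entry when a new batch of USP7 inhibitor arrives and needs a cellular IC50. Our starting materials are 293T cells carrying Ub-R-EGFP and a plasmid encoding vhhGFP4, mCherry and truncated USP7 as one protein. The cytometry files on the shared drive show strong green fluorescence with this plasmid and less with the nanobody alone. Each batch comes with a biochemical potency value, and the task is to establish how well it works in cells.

Green fluorescence reflects both ubiquitin removal and protection that requires no catalysis. With standard vhhGFP4, that protection is nearly enough to give the full signal, so potent batches can appear inactive.

1. Replace the nanobody with its R35Q variant, identifying the residue as the arginine just ahead of the conserved framework 2 tryptophan. Weaker binding removes most of the background while costing only about half the active enzyme's rescue.

2. Prepare active, catalytically dead and enzyme-free versions. The dead fusion defines the true background, which the nanobody alone understates.

3. Compare them at matched mCherry, because expression also affects rescue. Proceed only if active is bright and dead is dim. Otherwise, try E103Q in place of R35Q. Together, these mutations bind too weakly to be useful.

4. Check that FT671 lowers EGFP, which shows that inhibition is detectable.

5. Dose stable pools with a dilution series for 16–24 hours, divide EGFP by the untreated value, and fit the IC50. Record it separately from biochemical potency, since cellular values can be hundreds of times higher.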